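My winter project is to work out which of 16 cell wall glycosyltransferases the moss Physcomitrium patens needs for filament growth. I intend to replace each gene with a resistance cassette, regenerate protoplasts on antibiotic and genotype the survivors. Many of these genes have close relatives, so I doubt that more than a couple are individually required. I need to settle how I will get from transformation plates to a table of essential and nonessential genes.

The easy rows will be plants that grow with the catalytic region gone and no intact copy left. Those genes are dispensable.

I am tempted to mark the empty rows essential. But in malaria parasite blood stages, disruption by selection-linked integration can keep failing for genes that are dispensable. Whether my moss protocol does likewise is something to check. If 14 of my genes are dispensable and I miss a fifth of those, I get about three misleading blanks beside two real ones. Most of my essential list would be wrong.

First, I will include several genes with known viable knockouts and give them the same effort. The fraction I miss will be my rough local failure rate.

Second, every blank goes into the table as "undetermined, no targeted plants recovered". This matters most, because it keeps a failed transformation from becoming a biological claim.

Third, I will search for verified knockouts of those genes, noting any RNAi results separately because knockdowns can disagree with deletions.

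Fourth, I will transform a redesigned construct beside the original and a known dispensable target. If the new design succeeds where the old one fails, I will suspect the construct. If the control fails, I will troubleshoot my procedure. If only the control succeeds, the gene remains open.

Fifth, open genes become my shortlist for conditional deletion. I would first try flanking the catalytic region with loxP sites and inducing Cre, working out the induction conditions on a dispensable gene. I will confirm excision by PCR, look for protein loss if I can detect it, and follow growth beside uninduced tissue in independent lines.

The table will describe filament growth on my medium and have three categories. I will move a gene from undetermined to essential only after seeing confirmed inactivation stop growth.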